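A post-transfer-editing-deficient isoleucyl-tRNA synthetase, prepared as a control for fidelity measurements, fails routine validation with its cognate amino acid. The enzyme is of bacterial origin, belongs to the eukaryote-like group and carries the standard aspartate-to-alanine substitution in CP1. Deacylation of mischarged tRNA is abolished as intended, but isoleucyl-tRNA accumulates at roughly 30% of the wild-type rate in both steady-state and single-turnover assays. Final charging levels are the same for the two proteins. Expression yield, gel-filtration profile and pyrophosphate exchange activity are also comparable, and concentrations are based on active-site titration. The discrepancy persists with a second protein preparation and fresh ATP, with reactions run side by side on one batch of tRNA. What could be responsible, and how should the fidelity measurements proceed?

The substitution itself is the most likely cause, and the controls exclude the usual preparation problems. Despite its distance from the synthetic site, replacing this aspartate can slow both steady-state charging and transfer severalfold. The effect depends on the orthologue, so normal transfer in the equivalent E. coli mutant need not carry over to a eukaryote-like enzyme. The mechanism is unknown, but the tRNA's 3' end moves between CP1 and the synthetic site, so altering CP1 could change how often it is positioned productively. Normal pyrophosphate exchange and slow single turnover point to tRNA binding, positioning or transfer, and argue against product release as the sole explanation.

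The main distinction is between weaker tRNA binding and a slower step within the complex. Repeat the single-turnover measurement with preformed enzyme-adenylate in excess over tRNA, at perhaps 1, 3 and 10 µM enzyme. If the rates converge, binding is responsible and saturating concentrations will remove the discrepancy. If the mutant levels off near 30%, as is more likely, positioning or transfer is impaired. A less likely possibility is slower activation specifically when tRNA is bound, which ordinary pyrophosphate exchange would miss. In that case, transfer from preformed adenylate would be normal.

The fidelity work can proceed, provided each enzyme serves as its own cognate reference. Otherwise, the mutation's own slowing can look like amino acid discrimination. Measure kcat/Km for activation of isoleucine and of valine or norvaline with both proteins, then compare discrimination ratios. Measure the mutant's single-turnover transfer with the noncognate amino acid too, since the threefold penalty may not apply equally. Follow AMP and aminoacyl-tRNA formation in parallel at saturating tRNA, with a no-tRNA control for AMP, and report ATP consumed per product, since slower turnover alone lowers AMP formation. Excess AMP in the mutant indicates pre-transfer editing, but may not match its wild-type contribution, because slower transfer gives the adenylate longer to hydrolyse.

If a kinetically matched control is essential, try another substitution at the aspartate or one in the threonine-rich region of CP1, screening for both lost deacylation and normal isoleucine transfer. Agreement between two different mutants would also make the fidelity conclusions considerably stronger.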